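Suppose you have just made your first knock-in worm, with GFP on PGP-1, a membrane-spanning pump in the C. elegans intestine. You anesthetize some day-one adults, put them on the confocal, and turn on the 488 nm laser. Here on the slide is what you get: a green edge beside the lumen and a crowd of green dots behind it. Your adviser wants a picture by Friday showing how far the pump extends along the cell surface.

Give those worms a brief bath in 95°C water, with no chemicals, and cool them promptly. Try a few seconds to a minute. Many of those dots are naturally fluorescent gut granules, so longer camera exposures only brighten them too. Heat nearly abolishes their glow at 488 and 561 nm, yet membrane-anchored tags generally stay bright and stay put. The evidence is limited, so compare with live siblings at matching settings. Expect a rounder lumen, and keep your soluble, peripheral membrane, nuclear interior and mitochondrial reporters for live work, because heat dims or scrambles them.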